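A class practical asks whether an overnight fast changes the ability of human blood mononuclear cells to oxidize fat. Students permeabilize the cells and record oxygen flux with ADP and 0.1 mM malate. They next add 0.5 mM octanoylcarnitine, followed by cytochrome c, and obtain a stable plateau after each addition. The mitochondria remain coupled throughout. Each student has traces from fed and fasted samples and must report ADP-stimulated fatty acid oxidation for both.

The effect of octanoylcarnitine on blood cell respiration depends on the state in which it is added. In permeabilized mononuclear cells or platelets already uncoupled and respiring on NADH-linked substrates, a 0.5 mM addition can decrease oxygen flux. Although the evidence is limited, this is reason to measure electron transfer capacity in a chamber that lacks the compound.

Here the mitochondria stay coupled, and the fatty substrate enters early, with only ADP and a little malate present. These are the appropriate conditions for measuring fatty acid oxidation. No uncoupled maximum is being reported, so the students need no additional chamber and can use the ordinary calculation.

For each trace, average a steady stretch of the low-malate plateau and another after cytochrome c. Subtract the first from the second to remove respiration that was already running before the fatty substrate arrived. Express the difference per million cells, and compare each donor's fasted value with the same donor's fed value.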